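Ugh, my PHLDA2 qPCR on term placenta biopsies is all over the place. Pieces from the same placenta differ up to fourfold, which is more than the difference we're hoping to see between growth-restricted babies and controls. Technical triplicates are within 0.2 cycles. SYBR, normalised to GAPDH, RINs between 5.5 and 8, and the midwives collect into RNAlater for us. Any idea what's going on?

My best bet is sampling, since placenta varies regionally and stray decidua or large vessels dilute the trophoblast expressing PHLDA2. Degradation and GAPDH, which responds to hypoxia, probably add to it. Your pipetting is fine.

Rerun the discordant cDNAs with YWHAZ, TOP1 and SDHA, plus KRT7 for trophoblast and IGFBP1 for decidua. If normalising to the three references' geometric mean removes the spread, blame GAPDH. If it tracks the markers, it's tissue composition, and if it tracks RIN, it's handling.

Ask the midwives for four villous pieces from separate quadrants, avoiding both plates, under 5 mm thick, rinsed and in ten volumes of RNAlater within 30 minutes. Refrigerate overnight before freezing. Pool equal RNA amounts per placenta, which also helps with your existing biopsies.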